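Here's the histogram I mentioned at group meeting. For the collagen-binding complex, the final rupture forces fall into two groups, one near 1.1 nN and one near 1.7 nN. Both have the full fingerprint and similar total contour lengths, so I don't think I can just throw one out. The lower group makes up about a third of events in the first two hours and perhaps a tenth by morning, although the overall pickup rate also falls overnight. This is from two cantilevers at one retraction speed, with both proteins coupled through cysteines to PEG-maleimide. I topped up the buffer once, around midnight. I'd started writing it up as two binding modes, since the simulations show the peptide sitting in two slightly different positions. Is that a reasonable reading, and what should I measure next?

I wouldn't write it up as two binding modes yet. My best bet is that the lower group is the maleimide linkage breaking. The fresh thiol adduct can fail around 1 nN, but strengthens when its ring hydrolyses open. Stretching promotes this, so tip anchors that survive repeated pulls probably strengthen sooner. Gradual hydrolysis and loss of weak tethers would explain the overnight shift, and broken anchors the falling pickup. Two binding modes should keep roughly constant proportions, and either explanation allows the full fingerprint.

1. Plot force against time for each cantilever. Fixed peaks with gradually changing weights fit linker chemistry, whereas sliding peaks suggest calibration drift, and a step at midnight implicates the buffer.

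2. Run the deciding comparison. After coupling, leave tips and slides in 50 mM borate, pH 8.5, overnight at room temperature (longer if cold), with controls at pH 7. Measure both in your usual buffer, comparing the first two hours on unused tips, since pulling itself can strengthen the controls. Losing the lower group while retaining binding points to the linker.

3. If it persists, or the proteins dislike borate, attach both without maleimide, for example by sortase onto amide-coupled peptides.

4. If both groups survive that, use three or four speeds and a mutation predicted to disfavour one simulated position.

Keep both groups in your analysis, and treat 1.7 nN as a lower bound on the complex's strength for now, since anchors can fail there too.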